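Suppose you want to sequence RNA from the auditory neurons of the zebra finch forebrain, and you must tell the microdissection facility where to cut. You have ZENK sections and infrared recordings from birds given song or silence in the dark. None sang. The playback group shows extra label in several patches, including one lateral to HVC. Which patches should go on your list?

Pick every bright patch and you may sequence movement tissue under an auditory name. Song makes finches hop even in darkness, and hopping induces ZENK beside the song nuclei. So count movements on those recordings. Have someone who hasn't seen the sections set a stillness cutoff from resting controls and apply it to both groups. Cut only where awake, still listeners exceed awake, still controls. You might lose half your listeners, though that figure is loosely established. Measure your own retained fraction, divide the number you need by it, and top up to that total before sequencing.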